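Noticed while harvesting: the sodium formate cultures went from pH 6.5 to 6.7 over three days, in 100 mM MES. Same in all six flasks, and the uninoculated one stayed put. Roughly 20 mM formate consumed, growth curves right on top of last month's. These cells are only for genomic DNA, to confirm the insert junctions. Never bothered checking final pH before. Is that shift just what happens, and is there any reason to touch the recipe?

Yes, that shift is normal, and there is no reason to change the recipe. Cells consume formate together with a proton, effectively removing formic acid and leaving the sodium behind, so the medium becomes more alkaline.

The size is reasonable too. With a pKa near 6.1, 100 mM MES absorbs roughly 8 mM of base between pH 6.5 and 6.7. That is less than the 20 mM formate consumed, but retained bicarbonate, any phosphate in the medium and acid released during ammonium uptake can make up the difference. Six matching flasks, a stable uninoculated control and unchanged growth curves all describe a culture behaving as it should.

A final pH of 6.7 will have no effect on your genomic DNA, so carry on with the extraction, or freeze the pellets at minus 20 °C until you are ready. For each junction, pair a primer inside the insert with one in the genome beyond the homology arm, and run parental DNA alongside as the negative control.

The buffer would only need another look if you later fed substantially more formate, since MES has little capacity left above about pH 6.7. For now, just note the final pH as the normal value for this medium.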